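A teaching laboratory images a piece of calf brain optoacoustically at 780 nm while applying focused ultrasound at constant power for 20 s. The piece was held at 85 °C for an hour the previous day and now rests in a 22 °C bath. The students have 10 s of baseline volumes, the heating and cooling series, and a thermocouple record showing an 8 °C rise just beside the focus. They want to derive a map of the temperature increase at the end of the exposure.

An optoacoustic signal is proportional to the product of the Grüneisen parameter Γ, the absorption μ and the local fluence Φ. It works as a thermometer whenever the last two stay fixed. In fresh brain undergoing ablation they may not, because coagulation raises scattering and probably reduces the light reaching the core, whose signal can then turn downward during heating. This piece, however, was thoroughly coagulated the day before. Its increased scattering is already in the baseline, and gentle rewarming will not add to it. The ordinary amplitude reading applies.

First, write S = kΓ(T)μΦ for each voxel, where k is the instrument's sensitivity there. The median of the baseline frames is B = kΓ(T₀)μΦ.

Second, form the fractional change. The constant factors cancel, leaving

(S − B)/B = [Γ(T) − Γ(T₀)]/Γ(T₀).

Exclude voxels where B is barely above noise, since the ratio is unstable there, and those that fall from the first moment of heating, which are probably reconstruction artifacts.

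Third, note that Γ increases nearly linearly over a modest temperature range in water-rich material. Hence (S − B)/B ≈ cΔT, where c is a constant for the sample.

Fourth, obtain c by plotting the fractional change in tissue next to the thermocouple against the measured temperature rise and fitting a line through the origin. Use the cooling frames, because ultrasound can heat the probe directly, and avoid voxels containing the wire.

Fifth, average the last second of sonication and calculate ΔT = (S − B)/(cB) throughout the volume. The largest fractional gain identifies the hottest point, and contours of equal gain are isotherms.

Laboratories have obtained mixed results on how heated tissue behaves in these images, so students should check the assumptions on their own piece. The calibration should be straight, unheated regions should remain constant, and the focal signal should settle back to B after cooling.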